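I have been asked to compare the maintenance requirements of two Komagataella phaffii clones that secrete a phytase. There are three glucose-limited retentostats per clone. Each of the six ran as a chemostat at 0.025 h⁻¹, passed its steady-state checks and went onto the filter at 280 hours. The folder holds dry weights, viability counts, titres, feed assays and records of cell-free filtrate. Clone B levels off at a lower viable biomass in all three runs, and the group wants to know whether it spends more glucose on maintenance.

I should fit each run as usual and compare the clones directly. I would hesitate if some cultures had spent extra days in the slow chemostat, because that can raise later maintenance and lower viability even after steady state is reached. Here all six switched at 0.025 × 280 = 7 volume changes, so duration cannot explain the gap. I will fit maintenance as glucose uptake per viable biomass minus the shares used for growth and product, allowing for death, and judge the clone difference against the scatter among replicates.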